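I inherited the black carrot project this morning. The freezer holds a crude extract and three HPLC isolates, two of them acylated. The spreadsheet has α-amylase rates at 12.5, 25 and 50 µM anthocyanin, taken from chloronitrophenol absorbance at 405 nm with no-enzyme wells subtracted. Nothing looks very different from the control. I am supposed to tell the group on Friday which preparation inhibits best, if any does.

These numbers come from yellow product accumulating, and comparing them assumes equal absorbance per mole in every well. Black carrot preparations, isolates included, can exaggerate apparent release enough to erase the roughly 10–25% inhibition I might expect at 25 µM. Perhaps co-purified compounds intensify the product's color. That is unproven, but my blanks contain no product and could never reveal it.

So I need rates from heat before I rank anything. I'll load the titration calorimeter with 1 mM substrate (S0) at 37 °C, with and without 100 µM anthocyanin, then inject amylase once to 5 nM. I'll follow baseline-corrected power P until it dies away, integrating for running heat Q and total heat Qtot. Then I'll plot v = S0 × P/Qtot against S = S0 × (1 − Q/Qtot). An inhibitor should start lower and finish later, with similar total heat.

Dose alone could explain a difference, so I'll repeat at 25 µM. If only heat shows inhibition there, I'll rank by heat.

Other labs' results are mixed, and my nulls could be real. I'll confirm concentrations and run cyanidin-3-glucoside alongside, without assuming that the acylated isolates win.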